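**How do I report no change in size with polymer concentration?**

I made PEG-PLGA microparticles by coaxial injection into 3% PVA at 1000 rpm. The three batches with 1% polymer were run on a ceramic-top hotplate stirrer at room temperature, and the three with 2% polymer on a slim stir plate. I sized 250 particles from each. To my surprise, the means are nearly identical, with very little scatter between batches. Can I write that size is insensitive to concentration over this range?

**Best answer:** You cannot conclude that yet, because the stirrer changed along with the concentration. Different models showing the same rpm can produce mean diameters that differ by about a third. If your slim plate makes smaller droplets, it could have canceled a real increase from the extra polymer.

Low scatter only shows that each combination of recipe and instrument is repeatable. You might also reason that, with diameter going roughly as 1/rpm, one display would have to be wrong by hundreds of rpm. That does not clear the stirrers. The setting is not a measurement of agitation, which may also depend on the motor, magnetic coupling and plate design.

Here is how to resolve it.

1. Fix the vessel, bath volume, bar and needle. Bar length and needle width can both affect size.
2. Make 1% polymer on the slim plate and 2% on the hotplate, with three independent batches each. This step matters most, since no analysis of your existing data can separate the causes. If material is scarce, move at least one concentration to the other unit.
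3. Size the particles as before, inspect their shape, and calculate one mean per batch.
4. With all four combinations in hand, fit log(mean diameter) = concentration + stirrer + concentration × stirrer, treating batches as replicates.
5. Estimate the 2% to 1% size ratio and its confidence interval within each stirrer. Report the ratios separately if they differ. Claim insensitivity only if the intervals exclude changes large enough to matter to you.
6. Keep future comparisons on one unit, and repeat a reference formulation whenever the hardware changes.

The evidence for stirrer bias is slight and its cause unconfirmed, so your two units may differ in either direction or hardly at all. Until you have checked, write that the sizes were similar but that both concentration and stirrer model differed.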